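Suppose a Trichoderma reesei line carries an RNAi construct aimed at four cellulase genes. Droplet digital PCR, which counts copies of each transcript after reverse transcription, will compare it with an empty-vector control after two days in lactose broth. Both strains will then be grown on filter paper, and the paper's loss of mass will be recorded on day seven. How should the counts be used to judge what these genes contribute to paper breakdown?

A target's count is its expression multiplied by the amount of fungal material recovered. Dividing by a stable reference transcript's count cancels that amount. Dividing again by the control's ratio gives the fraction remaining:

R = (target/reference in the RNAi line) ÷ (target/reference in the control).

Nothing here cancels gene identity, medium or age. Using the broth value for paper assumes that R stays constant. That assumption fails in Botrytis cinerea, where two of five xylanase genes silenced in tomato-extract culture exceed wild-type expression in leaves. Whether Trichoderma does likewise is unsettled, but if so, you would be weighing paper digested by enzymes you thought were suppressed.

Therefore obtain R for each gene from day-seven paper cultures, with three or more biological replicates and primers outside the construct. Keep the values apart, since hypothetical values of 0.1, 0.1, 0.1 and 1.7 average to a deceptive 0.5.

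Interpret mass loss as a four-gene knockdown only if all four values are low on paper. Otherwise, withhold both attribution to the silenced genes alone and any claim that the family is unnecessary.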